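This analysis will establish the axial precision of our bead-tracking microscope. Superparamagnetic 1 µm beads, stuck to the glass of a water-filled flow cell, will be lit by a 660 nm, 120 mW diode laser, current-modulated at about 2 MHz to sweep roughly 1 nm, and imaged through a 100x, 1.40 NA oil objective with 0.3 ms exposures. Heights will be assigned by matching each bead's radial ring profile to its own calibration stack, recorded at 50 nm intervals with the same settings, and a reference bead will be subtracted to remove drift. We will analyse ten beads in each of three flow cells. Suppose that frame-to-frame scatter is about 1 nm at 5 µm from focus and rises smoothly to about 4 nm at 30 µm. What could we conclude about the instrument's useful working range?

Let's start with what makes the rings: light scattered by the bead interferes with light that passes straight through. Sweeping the wavelength shortens the coherence length, so could we be erasing our own signal? We have 660 nm squared divided by 1 nm, which gives roughly 0.4 mm. At 30 µm from focus, the useful rings involve path differences of a few micrometres up to perhaps fifteen. We would need a sweep tens of times wider to lose them. Each exposure also averages about 600 modulation cycles, so frames and calibration see the same spectrum.

Why, then, does scatter grow? As we defocus, the pattern spreads and loses contrast, and its shape changes less per nanometre of movement. A smooth rise is just what we would expect. The 50 nm calibration spacing is no floor, since we interpolate between planes.

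Next we should ask whether reference subtraction flatters us. It removes shared motion, as intended, but adds the reference bead's independent noise. With equally noisy beads, the difference is about 1.4 times the single-bead scatter, so our figure is if anything conservative.

We can conclude that the instrument tracks usefully across the tested 5 to 30 µm of defocus, with differential precision of about 1 to 4 nm per 0.3 ms exposure. We would work near 5 µm for the finest measurements, and 30 µm is simply the farthest we tested. These figures describe precision on stuck beads, so tethered beads will add Brownian motion and need the usual refractive-index correction to their heights.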